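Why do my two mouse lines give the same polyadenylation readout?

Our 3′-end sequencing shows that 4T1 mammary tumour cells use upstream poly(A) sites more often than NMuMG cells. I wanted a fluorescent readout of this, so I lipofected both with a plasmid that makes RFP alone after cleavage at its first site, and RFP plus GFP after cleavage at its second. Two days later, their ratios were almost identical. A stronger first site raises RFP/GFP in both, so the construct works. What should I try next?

Best answer: Put that same reporter into the genome. Transient transfection can hide differences between lines while still responding correctly to site strength.

Integrate it with piggyBac, making three independent pools per line, and select for about two weeks to clear free plasmid. Do likewise with a control lacking the first site. Measure median log2(RFP/GFP) in RFP-positive cells and subtract each line's control value. Higher scores mean more upstream cleavage.

Integration can recover the endogenous difference, but evidence is limited and the mechanism untested, so check the direction against your sequencing.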